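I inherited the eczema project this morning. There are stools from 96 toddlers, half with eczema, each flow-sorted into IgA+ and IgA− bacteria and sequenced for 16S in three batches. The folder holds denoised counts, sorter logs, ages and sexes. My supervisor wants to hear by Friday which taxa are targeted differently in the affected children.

What must I save before processing anything? I need the original totals, because a child's IgA Index can still reflect which fraction was sequenced deeper after I rarefy. My first column will therefore be rel_depth = log2(IgA+ reads / IgA− reads), plotted by diagnosis and batch. Little overlap between diagnoses would mean telling my supervisor that the comparison is confounded.

Otherwise I'll rarefy, filter sparse taxa batch by batch, and take −(log pos − log neg) / (log pos + log neg) on relative abundances with a pseudocount.

I have no dependable figure for this bias, so I'll let a Euclidean PERMANOVA assess rel_depth and batch, followed by eczema with permutations inside batches. Each taxon then gets index ~ eczema + rel_depth + batch + age + sex, with FDR correction and bootstrap intervals.

I won't trust a hit that evaporates when rel_depth goes in or zeros come out. Could eczema itself produce the imbalance? The cell counts and IgA+ percentages in the logs should help me judge. Either way, Friday's slides will carry both fits.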